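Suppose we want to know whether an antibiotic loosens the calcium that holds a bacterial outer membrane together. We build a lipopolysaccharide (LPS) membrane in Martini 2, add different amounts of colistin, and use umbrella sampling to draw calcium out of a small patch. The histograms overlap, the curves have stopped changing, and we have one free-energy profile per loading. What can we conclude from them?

We can conclude little until we know whether the patch was still moving. In this model, removing calcium can freeze the nearby sugars, ions and water, and colistin makes that happen at milder depletion. At the same calcium density, you may be comparing a fluid with a glass, so a peptide that eases displacement could appear to hinder it. Convergence won't warn you, because frozen windows give very steady answers.

So take an equal stretch from every window, say the last microsecond. Make separate time-averaged lateral density maps of calcium, LPS core and headgroup water. Think of a long photographic exposure, in which moving beads blur and stuck beads leave sharp spots. Watch the water especially, since LPS is slow anyway.

Next, calculate each lipid A phosphate's root mean square fluctuation, √⟨|x − ⟨x⟩|²⟩, and plot the average against calcium density. Freezing begins where this drops below the unbiased, peptide-free value and the maps sharpen.

Compare profiles only where every loading stays mobile. That is a precaution against a suspected artifact, so check the effect's direction atomistically too.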